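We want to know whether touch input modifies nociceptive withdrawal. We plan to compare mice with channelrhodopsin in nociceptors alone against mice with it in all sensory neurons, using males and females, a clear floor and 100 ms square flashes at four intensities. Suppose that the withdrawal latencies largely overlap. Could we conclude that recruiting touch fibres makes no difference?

Best answer: All four of your conditions switch on instantly, so they sample only one stimulus shape. Agreement under one shape says little about others, since a sudden input may force a stereotyped response before slower influences can act.

Your flashes synchronise afferent firing, and they tend to understate the difference between these very lines. With gradual light, nociceptor-targeted mice respond at a dependable time, whereas pan-sensory individuals swing between early and late. Inhibition by touch fibres is a plausible but untested explanation. You could therefore dismiss the influence you set out to find.

Overlap would show only similarity under flashes. Treat waveform as a second factor, and counterbalance the flashes with at least seven linear 15 s ramps per mouse, stopping the light at withdrawal. Use one peak intensity for everyone, piloted so that the quicker line responds in about 1–2 s. Keep nonresponses as censored at the cutoff and report their frequency. Compare each animal's median and its SD divided by its mean, because trial-to-trial inconsistency is part of the difference you are looking for.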